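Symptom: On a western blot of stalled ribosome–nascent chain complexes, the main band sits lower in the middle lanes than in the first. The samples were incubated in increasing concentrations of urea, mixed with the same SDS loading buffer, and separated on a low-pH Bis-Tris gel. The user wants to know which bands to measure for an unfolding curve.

Likely cause: Peptidyl-tRNA can migrate faster after exposure to intermediate urea concentrations, and SDS does not erase the effect. Do not score the drop as cleavage, release or unfolding.

Check: Repeat the series without labelling reagent, then treat half of each sample with RNase A. If the digests line up at the free-chain position, the shift depends on the tRNA. Otherwise, look for incomplete digestion, proteolysis or gel distortion.

Remedy: Follow the band with a separate box in each lane. Map the affected range yourself, since the evidence comes from one protein system.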